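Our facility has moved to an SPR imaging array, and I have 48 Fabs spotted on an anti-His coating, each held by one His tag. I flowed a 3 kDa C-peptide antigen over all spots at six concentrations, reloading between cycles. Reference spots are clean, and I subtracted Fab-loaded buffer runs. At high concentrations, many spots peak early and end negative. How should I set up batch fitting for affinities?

Arrays share the weakness of single-tag capture: antigen apparently triggers loss of heavy Fab, which buffer runs cannot subtract and which biases global fits.

For affected spots, have your script discard association after the plateau and fit R = Req × (1 − exp(−kobs × t)). Regressing kobs on molar concentration gives ka as the slope. Separately fit R = A × exp(−kd × t) + offset from the start of dissociation, with the offset unconstrained. Output KD = kd/ka.

Because this approximation is unproven, retest window-sensitive clones using biotin capture.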